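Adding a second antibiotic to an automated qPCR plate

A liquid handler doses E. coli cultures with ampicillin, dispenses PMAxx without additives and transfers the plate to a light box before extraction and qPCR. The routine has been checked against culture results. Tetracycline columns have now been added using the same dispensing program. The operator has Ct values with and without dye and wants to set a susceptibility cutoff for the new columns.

Establish a separate dye program for tetracycline before setting any cutoff. PMAxx must enter cells to suppress amplification, and tetracycline can inhibit them without apparently opening their membranes. Susceptible cultures then resemble resistant ones unless Gram-negative enhancer is added.

Lay out characterized resistant and susceptible strains, undosed and dosed with 8 µg/mL tetracycline for 30 minutes at 37°C. Cross these with no dye, 25 µM dye, and dye containing 1× enhancer. Add heat-killed and no-template wells. Compute ΔCt = Ct with dye − Ct without dye. Save the program in which dosed resistant wells match live wells while dosed susceptible wells shift clearly upward.

Keep the enhancer out of the common dye trough. In the ampicillin columns it can make resistant bacteria read as dead, even while live and heat-killed wells pass. Reserve dosed wells of both reference strains for each drug on every plate, and flag results indeterminate if either misbehaves.

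Few strains underlie this advice. Results remain presumptive until compared locally with broth microdilution.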